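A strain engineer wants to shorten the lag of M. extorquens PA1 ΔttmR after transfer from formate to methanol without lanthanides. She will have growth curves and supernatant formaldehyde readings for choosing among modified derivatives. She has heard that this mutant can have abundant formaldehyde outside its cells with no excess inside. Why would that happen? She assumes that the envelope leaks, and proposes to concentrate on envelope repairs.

**1. What happens in this mutant, and is a leak the reason?**

External formaldehyde reaches several times the wild-type level, and abundant formate is released too, yet the cells keep a normal internal formaldehyde pool and stay alive. The reason is unsettled. Carbon loss through an altered envelope may delay growth, or the release may reflect slow downstream metabolism.

**2. Why can't she choose derivatives by their supernatant readings?**

Those readings show neither internal buildup nor the cause of a lag. A high value also occurs in ΔefgA, which has about twice the normal internal peak and loses viability. A lower value after an envelope change wouldn't tell her whether formaldehyde was being consumed or retained.

**3. How should she choose?**

She should switch the candidates, ΔttmR and wild type together, sampling through the lag for colony counts and Purpald assays of both medium and lysed pellets. Lysate concentration × resuspension volume ÷ total cell volume gives the internal level. She should advance the derivatives that grow sooner while keeping a normal pool and full viability.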